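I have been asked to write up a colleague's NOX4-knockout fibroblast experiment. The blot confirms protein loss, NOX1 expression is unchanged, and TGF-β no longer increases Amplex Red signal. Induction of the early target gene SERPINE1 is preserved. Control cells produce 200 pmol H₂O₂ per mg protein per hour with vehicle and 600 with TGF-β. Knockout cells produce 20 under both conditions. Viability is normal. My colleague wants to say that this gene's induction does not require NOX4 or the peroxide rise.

I start by putting the four absolute rates side by side. The knockout makes a tenth of the control's resting output, and TGF-β adds nothing. These values are already per milligram and per hour, so no normalisation to vehicle is hiding a baseline.

I would hesitate if the knockout were flat but high. NOX1 can keep peroxide elevated after NOX4 deletion without any change in its own expression, possibly helped by increased p22phox. A surviving response could then still depend on an oxidase, and I would measure partner subunits and transiently silence NOX1 before interpreting it. Labs differ on how often that happens, which is why anyone reading such data should check their own cells' rates.

Here the output is flat and low in healthy cells. There is no sustained production for a second oxidase to explain, so I see no reason to add a double knockdown.

I will plot the absolute rates and go ahead with the ordinary reading: in these fibroblasts, TGF-β induces SERPINE1 without NOX4 and despite strongly suppressed peroxide output.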